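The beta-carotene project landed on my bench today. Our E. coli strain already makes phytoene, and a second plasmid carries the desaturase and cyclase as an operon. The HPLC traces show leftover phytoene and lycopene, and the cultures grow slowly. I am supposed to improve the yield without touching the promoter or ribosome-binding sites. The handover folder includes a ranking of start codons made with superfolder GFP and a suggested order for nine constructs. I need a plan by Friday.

The nine constructs assume that a codon carries its strength from GFP over to my enzymes. I can't count on that. With everything upstream unchanged, a different coding region can still move expression severalfold and reverse the ranking, even among the three usual starts. I could also be discarding useful codons just because GFP was dark with them. Better to randomize both starts in place and pick for carotene.

Before ordering, I'll look through the beginning of each gene for additional in-frame starts. One of those could sustain translation regardless of my edit, so good expression wouldn't prove initiation at the new codon.

The primers get N at each of the three start positions. I'll combine both genes in one Golden Gate reaction and sequence the pooled DNA, looking for roughly equal bases at all six positions.

That makes 64², or 4,096, combinations, and I needn't see them all. With a useful fraction f, the chance of a hit among n colonies is 1 − (1 − f)^n. Guessing one in two hundred, 600 colonies give about 95%. I'll plate a few thousand because many may be inactive and color is free to score.

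Deep orange colonies go into liquid culture next to the parent, for biomass and HPLC of carotene, lycopene and phytoene. Excess phytoene would point to the desaturase, and excess lycopene to the cyclase. Performance decides what stays, however odd the codons.

Then I'll sequence the leaders, put their starts into a clean plasmid and repeat the measurements. I won't write "reduced expression" without protein data, since an operon gene can show more protein after losing its standard start while its mRNA holds steady.

Support for this approach is narrow, and a full pool isn't proven better than a small one. If color proves useless and HPLC time is tight, I'll test each gene's standard start and nine single-base neighbors directly in this operon.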